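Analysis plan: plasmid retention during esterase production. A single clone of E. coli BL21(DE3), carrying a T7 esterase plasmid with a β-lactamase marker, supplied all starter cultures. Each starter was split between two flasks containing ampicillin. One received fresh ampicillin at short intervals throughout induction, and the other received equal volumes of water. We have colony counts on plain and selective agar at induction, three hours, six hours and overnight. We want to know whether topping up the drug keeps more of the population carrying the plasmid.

Compare retention directly between the two flasks from each starter. At every sampling time, divide the dilution-corrected count on selective agar by the count on plain agar. Subtract the value for the water flask from that of its topped-up partner, and report the mean difference with a confidence interval, treating starters as the replicates. Show the whole time course, since overnight samples can miss an earlier advantage if both cultures are eventually overrun.

Attributing a gain to the drug would need more care if the arms differed in β-lactamase expression. Making less enzyme both preserves ampicillin and may lighten the load on carriers, so such a comparison requires growing both constructs without antibiotic. Here every flask holds the same clone with the same marker, and dosing is the only thing varied. The paired comparison already isolates it, and no further arms are needed.

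If retention is higher in the topped-up flasks, we will attribute the gain to continued antibiotic exposure. Any claim about esterase yield will require its own measurement.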